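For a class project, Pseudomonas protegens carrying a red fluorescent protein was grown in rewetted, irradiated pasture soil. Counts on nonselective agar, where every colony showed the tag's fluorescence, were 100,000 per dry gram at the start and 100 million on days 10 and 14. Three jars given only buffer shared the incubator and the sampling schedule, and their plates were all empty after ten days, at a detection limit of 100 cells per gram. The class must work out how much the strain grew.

1. Look first at the buffer-only jars. What do they say about the source of the colonies?

They show that the soil produced no detectable colonies of its own, even by the last sampling. Irradiated soil can mislead when resistant residents survive, multiply after wetting and get counted as the added strain. Such regrowth would have appeared in these jars. The fluorescent tag also confirms the identity of the counted colonies, so the totals can be used directly.

2. How many net doublings took place?

Divide the final count by the count recovered at the start and take the base-two logarithm. The ratio is 1,000, which gives about ten doublings. The matching values on days 10 and 14 indicate a plateau. The figure is a net one because plates do not reveal how many cells died along the way.

3. Should the class autoclave the soil and repeat the work?

No, the result can be reported as it is, together with the detection limit. Any background below 100 cells per gram is negligible beside these counts, and autoclaving would needlessly alter the soil's chemistry.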